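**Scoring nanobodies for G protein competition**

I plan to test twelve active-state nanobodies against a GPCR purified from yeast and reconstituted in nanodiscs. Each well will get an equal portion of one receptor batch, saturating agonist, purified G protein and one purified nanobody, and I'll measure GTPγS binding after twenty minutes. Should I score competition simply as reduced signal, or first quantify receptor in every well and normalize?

**Best answer:**

Access to the receptor's inner face is the usual worry, but nanodiscs expose both sides.

Your assay does resemble ones in which a binder changes how much target is available, masking its effect on activity. When coexpressed in yeast, such nanobodies can lift agonist responses twofold to over tenfold with baseline unchanged, although other pairs inhibit. The likely explanation is that improved delivery to the surface outweighs competition.

That requires a living cell that is making and transporting receptor. Your wells have neither synthesis nor trafficking, and you fix the amount of receptor by pipetting. Score reduced GTPγS binding against your ordinary irrelevant-nanobody control, and skip the well-by-well quantification.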